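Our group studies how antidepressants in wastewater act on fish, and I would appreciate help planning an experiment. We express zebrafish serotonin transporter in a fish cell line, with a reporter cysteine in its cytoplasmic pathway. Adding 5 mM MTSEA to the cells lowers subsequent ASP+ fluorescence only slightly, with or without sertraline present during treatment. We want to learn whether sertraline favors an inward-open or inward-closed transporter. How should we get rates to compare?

First make sure MTSEA reaches the cysteine. Although nominally permeant, it can modify very little inside intact cells. A small loss of signal may therefore reflect a small modified fraction, which would conceal any drug effect.

1. Use binding as the readout, because opening the membrane destroys uptake. Image with 10 μM ASP+, count only plasma membrane fluorescence, and subtract what persists with 10 μM fluoxetine. Confirm that this gives a specific signal with the fish protein.

2. Put most of your effort into a joint titration. Apply MTSEA at 1 μM to 5 mM for five minutes, at digitonin levels running from zero to more than 25 μg/mL. Wash, measure binding, and scale each curve to cells that received the same digitonin alone. Do not assume the larger MTSET will work instead.

3. Keep the mildest detergent treatment that yields maximal inhibition with binding preserved. With digitonin alone, look for APP+ accumulation to nearly vanish while over half or so of the ASP+ signal stays, confined to the membrane. Guidance on doses rests on little evidence, so find your own. Treat incomplete inhibition as potentially real only once it is flat against both detergent and reagent.

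4. Test the parent lacking the reporter cysteine at that dose. Some inhibition is acceptable if it is far slower, and a hundredfold gap makes it negligible.

5. Convert each midpoint to a rate with k = ln(2)/(t × IC50), where t is 300 seconds and IC50 is molar.

6. Repeat with and without sertraline, present only during modification. Wash everything into one assay buffer, and use drug-treated cells without MTSEA to verify washout.

Slower modification with sertraline would suggest a more closed cytoplasmic pathway, and faster modification a more open one. Neither result shows that the residue touches the substrate.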